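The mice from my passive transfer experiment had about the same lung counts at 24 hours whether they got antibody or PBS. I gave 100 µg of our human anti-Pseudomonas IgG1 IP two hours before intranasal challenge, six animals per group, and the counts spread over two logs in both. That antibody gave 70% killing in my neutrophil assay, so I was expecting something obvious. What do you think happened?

My best bet is that challenge variability swamped any effect. With six mice per group and a two-log spread, you could easily miss a fivefold or even tenfold reduction. Also, 70% killing is only about half a log, so the assay did not necessarily predict anything dramatic.

I would fix delivery first. Use consistent anesthesia, give 40 to 50 µL with the mouse upright, alternate between groups, and plate the inoculum before and after. Harvest three or four mice immediately to check deposition. If those counts vary more than about threefold, switch to oropharyngeal or intratracheal dosing. Pilot two or three challenge doses too, since rapid clearance and overwhelming infection can both hide protection.

Next comes exposure. Your 100 µg is about 5 mg/kg, but two hours after IP injection, serum levels are still rising and little has reached the airways. Dose 18 to 24 hours ahead and add a 300 to 500 µg group. A human IgG ELISA on any saved serum or lung homogenate will show whether it arrived and expose missed injections.

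The third possibility is that the killing does not carry over to mice. Human IgG1 engages mouse Fc receptors well, but if your assay used human or rabbit complement, it may depend on activity that mouse serum supplies poorly. Repeat it with mouse neutrophils and fresh versus heat-inactivated mouse serum, and confirm binding to the challenge strain grown exactly as for infection. If killing needs the other species' reagents, try a mouse IgG2a version.

For the repeat, use about ten mice per group, adjusted to the pilot variance, with an isotype control and a known protective antibody if available. Analyze log counts, and add spleen counts, temperature and lung weight, since antibodies can limit spread and injury without changing lung burden much. If it is still negative, premixing antibody with the inoculum will show whether it can work when access is not limiting.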